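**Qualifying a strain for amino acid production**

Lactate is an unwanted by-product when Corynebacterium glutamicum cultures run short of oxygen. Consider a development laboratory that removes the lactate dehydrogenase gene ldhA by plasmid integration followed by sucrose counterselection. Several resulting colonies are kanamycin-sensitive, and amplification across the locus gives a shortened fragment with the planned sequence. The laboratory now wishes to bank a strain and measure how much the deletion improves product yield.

Three separate claims underlie a markerless knockout: the locus is altered, the vector is lost, and the target survives nowhere else. Primers outside the homology arms test the first, and backbone primers test the second. Neither reaction would detect a copy that settled elsewhere during construction and might sustain lactate formation.

To test the third claim, place both primers within the excised sequence, away from retained gene ends and regions resembling paralogs. Assay several independent, colony-purified candidates as follows.

| Template | Primers | Required outcome |
|---|---|---|
| Candidate | Internal | No product |
| Parent | Internal | Product |
| None | Internal | No product |
| Same candidate DNA | Unrelated locus | Product |

An internal product from a candidate may reflect a relocated copy, a mixed population or contamination. The clone is restreaked, tested from a fresh extract and rejected if the product persists. Banking and yield measurements follow only after all three claims are supported.

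This precaution comes from limited observations in Bacillus subtilis, where even single-copy targets have turned up elsewhere. Those observations establish no rate for Corynebacterium, and the assay rules out only the amplified segment.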